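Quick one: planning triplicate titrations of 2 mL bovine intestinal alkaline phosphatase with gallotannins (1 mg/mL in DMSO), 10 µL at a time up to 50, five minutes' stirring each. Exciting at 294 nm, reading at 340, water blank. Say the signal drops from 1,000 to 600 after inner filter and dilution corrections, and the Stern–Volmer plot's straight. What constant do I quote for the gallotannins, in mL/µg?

The last addition brings the total to 50 µg of gallotannins in 2.05 mL, or 24.4 µg/mL. The corrected F₀/F is 1,000/600, or 1.667, so the Stern–Volmer slope is 0.667 divided by 24.4.

The final sample also differs from the starting one by containing 2.4% DMSO and having been stirred for 25 minutes, neither of which a water blank cancels. However, DMSO absorbs little at 294 nm, and this robust enzyme should remain folded at that concentration. A change of roughly a few percent is plausible, which would adjust the slope without explaining a 40% loss. A matching DMSO titration would measure it.

The water blank also leaves any gallotannin emission in the reading. That should be weak beside tryptophan fluorescence, and even 20 units would raise the constant by only about a tenth.

Gallotannins absorb substantially at 294 nm, so the accuracy of the inner filter correction matters more. Still, producing the whole remaining drop would require an error equivalent to about 0.44 in the summed excitation and emission absorbances. That is unlikely with measured absorbances and the correct path lengths.

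The value to quote is an apparent Stern–Volmer constant of about 0.027 mL/µg, using the mean and spread of the three fitted slopes for the final figure. Mass units suit gallotannins because they are a mixture of molecular sizes. The constant describes quenching under these conditions, and a straight plot alone does not establish a binding affinity.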